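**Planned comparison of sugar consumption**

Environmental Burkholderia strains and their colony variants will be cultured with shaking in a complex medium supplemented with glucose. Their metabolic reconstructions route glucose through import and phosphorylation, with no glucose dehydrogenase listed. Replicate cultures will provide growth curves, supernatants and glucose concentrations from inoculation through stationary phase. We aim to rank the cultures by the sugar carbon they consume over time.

Rankings will use 6 × [S(0) − S(t)] mmol carbon/L, where S sums glucose, gluconate and any 2-ketogluconate in mM. We will measure these in starting medium and every supernatant, sampling densely as glucose declines.

An enzyme's absence from the reconstruction does not rule out oxidation. Glucose can almost disappear while most of its carbon stays outside the cells as gluconate, awaiting later use. Because variants differ in how much they accumulate, glucose loss could give the wrong order. Conversion is too poorly characterized to predict, so it will be measured for every variant.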